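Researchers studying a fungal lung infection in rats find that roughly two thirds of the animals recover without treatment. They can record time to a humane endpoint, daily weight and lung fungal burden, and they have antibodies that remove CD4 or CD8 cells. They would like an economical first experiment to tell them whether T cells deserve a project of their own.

Each rat's fate reflects both fungal control and immune injury, and either subset can influence both. Let S0 be control survival, and let S4, S8 and SB be survival after CD4, CD8 and combined depletion. Define the single effects as A = S4 − S0 and B = S8 − S0. Whatever their sum fails to explain is the interaction:

I = SB − S4 − S8 + S0.

Rearranging gives SB − S0 = A + B + I.

A two-group screen observes only this total. If each subset becomes harmful without the other, A and B are negative while I is positive, and the total can approach zero. Three unknowns require three contrasts, so run control, both single depletions and combined depletion concurrently.

Each surviving fraction has binomial variance S(1−S)/n. Independent variances add, so the standard error of I is approximately √[Σ S(1−S)/n]. Three log-rank comparisons with control call for a threshold of 0.05/3. Correct the comparisons of combined with single depletion as well.

Group size follows from A and B. At this baseline, 80% power needs about 25 rats per group if survival falls to a fifth, and about three times as many if it falls to two fifths.

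The algebra assumes selective removal, so use spare rats to confirm that lung targets are gone and the other subset is preserved. It also treats every survivor as equally well. Therefore sustain depletion, weigh daily, and measure survivors' fungal burden at around three weeks.

A survival change in either direction warrants the project, while delayed recovery or clearance alone directs it toward resolution. Abandon it only if all three confidence intervals exclude meaningful effects. If a single depletion is worse than the combination, replicate it and measure injury, burden, early IgG and circulating interferon gamma before proposing a mechanism.

The derivation shows only that cancellation is possible. Support comes from one immunodeficient mouse model, and others lack it, so check the rats' pattern across all four groups.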